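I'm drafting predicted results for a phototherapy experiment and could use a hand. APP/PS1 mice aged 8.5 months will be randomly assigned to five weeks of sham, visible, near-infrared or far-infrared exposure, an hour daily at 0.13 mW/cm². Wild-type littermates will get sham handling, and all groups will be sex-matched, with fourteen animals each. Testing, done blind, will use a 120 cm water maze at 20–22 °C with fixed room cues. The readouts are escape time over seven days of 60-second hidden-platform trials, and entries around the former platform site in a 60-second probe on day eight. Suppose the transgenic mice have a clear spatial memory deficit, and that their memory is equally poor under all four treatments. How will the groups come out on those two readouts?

The water maze was developed for rats, so I first ask what it takes for granted: an animal that sees the cues, swims competently and wants to escape. Mice float, hug walls and chill more readily, but a 120 cm pool, 60-second trials and water at 20–22 °C are ordinary conditions for them. APP/PS1 mice of this age are generally capable swimmers too.

Speed is what I would worry about most, because a slower mouse takes longer to escape and makes fewer entries even with intact memory. Could genotype do that? A modest difference is possible, but it would mainly alter the size of a gap that the assumed memory deficit already produces. To hide that deficit, the transgenics would have to swim much faster than their littermates, which I have no reason to expect.

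Could the light separate the treated groups through fitness or vision? An irradiance of 0.13 mW/cm² gives about 0.47 J/cm² per session and is roughly a thousandth of full sunlight. I would not expect meaningful heating, retinal injury or a change in swimming ability from that, and sham handling covers the daily disturbance. Path length and speed from the tracking records would readily confirm this.

So I predict that all groups will start with similarly long escape times, and that the wild types will improve steadily over the seven days. The four transgenic groups will improve more slowly, with overlapping curves that remain above the wild-type curve on the later days. In the day-eight probe, wild types will enter the former platform zone more often, while sham, visible, near-infrared and far-infrared transgenics will all make similarly few entries. Both readouts should show a genotype difference and no treatment effect beyond sampling scatter.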